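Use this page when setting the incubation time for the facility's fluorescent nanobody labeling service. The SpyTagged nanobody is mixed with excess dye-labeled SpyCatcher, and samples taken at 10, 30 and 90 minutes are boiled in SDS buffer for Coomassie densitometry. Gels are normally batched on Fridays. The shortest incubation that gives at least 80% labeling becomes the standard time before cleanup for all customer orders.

1. Stagger the trial reactions to end together, so that no sample waits.
2. Heat in SDS buffer at 95 °C for five minutes and run immediately. Coupling may continue in boiled samples held until Friday, making an inadequate incubation pass and leaving orders underlabeled.
3. Choose the earliest time at which 1 − U/U0 reaches 0.80. U is the unshifted nanobody intensity, and U0 comes from an equally loaded unreacted control.
4. Before batching any gels, confirm that stored and fresh aliquots of a partly coupled reaction match. Evidence on storage is sparse, and no safe interval is established.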